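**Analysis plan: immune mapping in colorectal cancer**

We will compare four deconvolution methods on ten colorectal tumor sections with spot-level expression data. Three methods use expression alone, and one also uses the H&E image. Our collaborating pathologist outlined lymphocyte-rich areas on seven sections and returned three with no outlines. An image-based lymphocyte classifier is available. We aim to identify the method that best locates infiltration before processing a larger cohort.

An immediate ranking against these outlines could put the best method last. Annotators can leave out entire dense infiltrates, and every correct detection there would count as an error. We will therefore treat unmarked spots as unverified, including those on the three blank sections, and audit them first.

1. We will map expression-only estimates beside the classifier's output, averaged over each spot by pixel overlap. Unmarked areas high in both will be flagged.
2. For each method and section, we will select unmarked spots above Q3 + 1.5 × IQR, where Q3 is the upper quartile of predicted proportions and IQR is their interquartile range. Pooling all four lists avoids favoring any method.
3. We will add an equal number of random other spots, plus outlined spots where available. These controls show how the reader grades ordinary tissue and accepted infiltrates.
4. A second pathologist will grade shuffled, spot-sized crops as low (1), middle (2), or high (3), without seeing groups or predictions. We specify now that grade 3 counts as positive.
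5. A one-sided rank-sum test will assess whether candidates exceed random spots. Higher grades resembling those of outlined spots will indicate omissions, although a nonsignificant difference from outlined spots will not establish equivalence. Grades resembling random spots will suggest real false positives, possibly from transcript diffusion.
6. We will score every method with the original labels, with individually reviewed spots corrected, and with disputed spots excluded. Any change in ranking will be reported as unresolved.

If no reviewer is available, we will flag suspect sections and report the exclusion analysis. Predictions alone will never change a label.

This audit can overlook infiltrates that all methods miss. Because one method shares the reviewer's image, their errors may coincide, so we will seek confirmation with an independent lymphocyte stain. Evidence on how often omissions occur is thin, and we assume no particular rate.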